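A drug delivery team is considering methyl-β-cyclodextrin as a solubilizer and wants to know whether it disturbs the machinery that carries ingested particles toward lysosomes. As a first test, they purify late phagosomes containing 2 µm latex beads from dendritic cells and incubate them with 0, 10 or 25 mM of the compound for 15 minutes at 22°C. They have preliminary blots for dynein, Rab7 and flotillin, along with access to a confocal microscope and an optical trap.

**1. How should the team determine whether motor amount changes?**

Above all, they should compare equal numbers of organelles. They should wash the phagosomes, read optical density at 600 nm, and match samples using a bead standard curve. Each protein is then quantified separately at every dose, within the linear range, with filipin staining to confirm cholesterol depletion.

A marker cannot replace bead matching until it is shown to withstand treatment, because:

Relative normalized signal = fraction of dynein retained / fraction of marker retained.

In late phagosomes from a macrophage line, brief extraction leaves dynein in place but removes something like half the Rab7 and flotillin. Either denominator would therefore falsely indicate twice the dynein. Results elsewhere are mixed, so the team must measure retention in this material, and again before extending it to longer exposures or intact cells.

**2. How could transport suffer if all the dynein remains?**

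Motors that drift out of clusters may cooperate poorly. The team should immunostain dynein and trace confocal intensity around at least 20 phagosomes per condition, with sample identities hidden. Each trace's mean reflects amount and should match the blot, while its standard deviation reflects patchiness. Lower patchiness at the same mean suggests dispersal, although diffraction hides fine detail.

Next they should score motile fraction and velocity, and use the trap to measure time above half-maximal load at matched stall forces. Weakened teamwork predicts fewer movers and shorter stalls, with normal speed in those still moving. Motor-coated beads treated alongside will reveal any direct inhibition of dynein.

**3. Would those observations prove that dispersal causes the defect?**

They would not, since cyclodextrin also removes the regulator Rab7. The team needs a treatment that breaks up clusters without that loss, such as purified lipophosphoglycan, and must confirm that cholesterol, Rab7 and dynein all persist. If transport still deteriorates, dispersal becomes the better-supported explanation.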